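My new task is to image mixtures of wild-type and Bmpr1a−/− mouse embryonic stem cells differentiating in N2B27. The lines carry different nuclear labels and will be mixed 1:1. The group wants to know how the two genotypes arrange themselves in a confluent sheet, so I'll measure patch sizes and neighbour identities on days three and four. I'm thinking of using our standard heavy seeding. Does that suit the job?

Crowding can weaken elimination in this pair, which matters when the aim is to detect competition. Results vary between labs, so for that aim I would start sparsely and check a density series against matched monocultures. But my question is about arrangement in a confluent sheet. Confluence is the condition I need, even if fewer mutants are lost, and sparse wells would answer a different question. I'll seed heavily as usual, include monocultures at the same total, feed everything alike, and report the patch measurements as describing confluent cultures.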